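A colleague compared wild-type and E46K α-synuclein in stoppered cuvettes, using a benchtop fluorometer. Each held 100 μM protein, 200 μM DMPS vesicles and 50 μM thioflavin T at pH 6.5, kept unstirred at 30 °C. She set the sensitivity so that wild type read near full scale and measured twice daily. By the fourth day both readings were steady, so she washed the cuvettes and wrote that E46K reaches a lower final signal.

Repeat the measurement for at least 400 h, keeping the cuvettes available for 600 h. E46K can rise in stages, the last arriving after 300 h and exceeding wild type roughly 50-fold or more, so her conclusion may be backward. Lower the sensitivity until wild type plateaus below 1% of full scale, or a clipped signal will mimic another plateau. Take a starting circular dichroism spectrum, and examine parallel samples by circular dichroism and electron microscopy at 200, 400 and 600 h, because steady fluorescence can hide structural change. Timings may shift in cuvettes, so continue if either sample is still climbing.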